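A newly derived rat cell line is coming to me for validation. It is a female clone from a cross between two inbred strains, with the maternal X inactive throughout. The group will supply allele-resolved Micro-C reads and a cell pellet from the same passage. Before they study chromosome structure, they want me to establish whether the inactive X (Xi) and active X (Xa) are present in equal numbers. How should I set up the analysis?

Summing the coverage is tempting, but hybrid mouse fibroblasts give me a reason to check first. In their DNase Hi-C data, contacts within chromosomes make the Xi appear about 10–20% too plentiful, and using only contacts between chromosomes removes the excess. Rat Micro-C may or may not share the problem, and a second calculation needs no additional Micro-C reads.

I will keep unique pairs with primary alignments and mapping quality of at least 30. From their allele-assigned ends, I will divide maternal/paternal counts on the X by maternal/paternal counts across the genome, watching for unbalanced autosomes. I will run this on between-chromosome pairs and on everything, then get a DNA ratio from the pellet.

If all three agree, total coverage is adequate for this library. If only total coverage is high, I will attribute the excess to within-chromosome pairs and report the between-chromosome value. If that value disagrees with DNA, I will report the DNA. Should the DNA itself show an imbalance, I will hold the validation until we have a karyotype.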